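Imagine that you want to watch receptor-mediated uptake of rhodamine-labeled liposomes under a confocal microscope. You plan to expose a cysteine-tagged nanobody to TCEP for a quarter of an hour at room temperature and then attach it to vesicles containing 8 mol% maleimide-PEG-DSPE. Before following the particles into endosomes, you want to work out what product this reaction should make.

Each exposed thiol can capture one PEG-lipid. The tag supplies one, but opening the internal disulfide would supply two more. This is the probable origin of the overweight conjugate your conditions can give, though it is documented only in unquantified gels of one nanobody.

So restrict both reactants. Reduce for 5 minutes at room temperature or 15 on ice, desalt, and use 4 mol% maleimide-PEG-DSPE with 4 mol% methoxy-PEG-DSPE. Using one vesicle batch, compare gentle and harsh preparations against free protein by SDS-PAGE. If harshness enriches the heavy band, image the gentlest preparation that couples well.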